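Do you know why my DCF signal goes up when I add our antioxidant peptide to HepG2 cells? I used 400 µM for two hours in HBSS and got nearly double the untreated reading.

My first suspicion is that the peptide is oxidising the probe or generating peroxide in the buffer. This is especially likely if it contains cysteine, since thiols at 400 µM can autoxidise with trace metals in HBSS.

The quickest test is a cell-free plate with buffer, probe and peptide, with and without catalase at about 500 U/ml. Hydrolyse the DCFH-DA to DCFH first, and include peptide alone and probe alone.

- If the signal rises without cells, it's assay chemistry, and suppression by catalase implicates peroxide. Make the peptide fresh and wash it off before loading the probe.
- If it rises only with cells, try catalase there too, since DCFH responds poorly to peroxide without cellular catalysts. A persistent rise could be real stress, so check viability and pH, then titrate from 25 to 400 µM in medium. If viability falls and it's a short peptide with terminal cysteines, check the synthesis certificate. Free ends (H- and -OH) may make such peptides toxic, so compare an acetylated, amidated version if yours is uncapped.
- If peptide wells retain more cells after two hours in HBSS, they may simply hold more dye. Check under the microscope and normalise to cell number.

For the next run, pretreat in medium, wash, load 10 to 20 µM DCFH-DA for 30 minutes, wash again and challenge with 100 to 200 µM tert-butyl hydroperoxide. Protection is much easier to see against a challenge. If DCF remains ambiguous, measure the GSH/GSSG ratio instead.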